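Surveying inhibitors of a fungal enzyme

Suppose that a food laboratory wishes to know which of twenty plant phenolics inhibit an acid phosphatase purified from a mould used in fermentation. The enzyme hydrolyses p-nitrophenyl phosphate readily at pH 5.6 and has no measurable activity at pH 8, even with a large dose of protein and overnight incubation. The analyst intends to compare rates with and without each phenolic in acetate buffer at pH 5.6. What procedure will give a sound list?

Candidates for an acid phosphatase normally deserve a trial at mildly alkaline pH before they are dismissed. The reason is illustrated by Hel, a bacterial enzyme that cyclic AMP activates at pH 5.6 but inhibits at pH 8. That second trial depends on the enzyme turning over substrate there, however slowly. This fungal preparation remains inactive despite extra protein and time, so there is no baseline rate for a compound to reduce. The acidic assay is therefore the right one.

Incubate the enzyme with 1 mM p-nitrophenyl phosphate and 100 µM phenolic in the acetate buffer. Run a phenolic-free reaction in parallel, and give each compound its own enzyme-free blank, since phenolics can become coloured in alkali. Stop a series of timed 60 µL portions with 100 µL of 3 M NaOH and record their absorbance at 405 nm.

Using blank-corrected values from the linear phase, calculate percentage inhibition as 100 × (1 − rate with phenolic ÷ rate without). Repeat the promising assays, and list the compounds that inhibit consistently as inhibitors at pH 5.6 in acetate.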